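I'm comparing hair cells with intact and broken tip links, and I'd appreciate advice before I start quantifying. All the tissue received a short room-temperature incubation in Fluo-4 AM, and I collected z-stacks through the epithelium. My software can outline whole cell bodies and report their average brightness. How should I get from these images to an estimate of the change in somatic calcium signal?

Restrict each outline to the basal half of the cell, from mid-soma to just inside the basal pole. The upper soma holds dye that seems trapped in organelles despite short, cool loading. It stays bright when transduction stops, so whole-cell averages understate the decrease. Because trapping is inferred, check side views of both groups for persistent puncta, and lower the boundary equally if they intrude. Then divide mean basal intensity by the matched control mean. Expect roughly half of control after tip links break, although your preparation may differ.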